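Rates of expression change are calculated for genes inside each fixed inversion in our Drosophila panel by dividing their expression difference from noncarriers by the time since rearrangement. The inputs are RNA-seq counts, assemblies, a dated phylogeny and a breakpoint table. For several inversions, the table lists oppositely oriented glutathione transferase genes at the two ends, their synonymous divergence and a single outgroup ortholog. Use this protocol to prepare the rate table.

1. Take each time interval from the phylogeny, between the carriers' last common ancestor and their split from the nearest noncarriers. This matters most, because an inversion can separate old tandem genes, and using their age would understate the rate. A single outgroup ortholog does not exclude that history.
2. Align both breakpoints with uninverted sequence. Shared noncoding DNA and gene fragments suggest copying during staggered-break repair, while complete genes suggest an existing pair.
3. Build a family tree of the genes, including neighbors and outgroups, and inspect close noncarriers. Adjacent copies there strongly support earlier duplication. Check every locus, since the frequency of this history is poorly known.
4. Compute T = K/(2r) with its uncertainty, using corrected synonymous divergence and r = 0.011 per site per million years. Use T as the denominator only when it fits the interval and the structure supports simultaneous origin.
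5. Otherwise, divide by both interval limits and report a range. T alone gives only an approximate minimum rate.
6. Flag suspected gene conversion or ancestral polymorphism, which can make T or the interval, respectively, too young.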